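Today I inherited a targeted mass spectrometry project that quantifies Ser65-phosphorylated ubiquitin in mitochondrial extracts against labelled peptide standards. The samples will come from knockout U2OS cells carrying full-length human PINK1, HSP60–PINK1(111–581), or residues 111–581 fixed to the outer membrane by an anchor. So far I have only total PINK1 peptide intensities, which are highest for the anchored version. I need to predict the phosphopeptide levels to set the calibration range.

Most people would scale the expected phosphopeptide to PINK1 abundance and put the anchored sample at the top. I should expect it near the bottom, even after depolarization. Activation seems to need delivery through TOM, which direct anchoring avoids, and changing the detector doesn't change that biology. Accounts of Parkin recruitment can't set my range either, since feedback might amplify very little activity.

I'll set the upper range using depolarized wild type and the HSP60 fusion. Both reach TOM and keep the predicted helix starting at Ile111 that packs against the C-terminal extension. I'll add D384A cells to define background and extend the standards down to that level.

With expression controlled, I'll compare vehicle against three hours of 10 µM CCCP and blot aliquots for OPA1 cleavage, PINK1 cleavage and phospho-Ser228. Abundance and phosphorylation stay separate, each normalized to a mitochondrial reference protein and then to depolarized wild type.

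Other labs' findings conflict, and my instrument may detect weak activity that immunoblots miss. I'll check with a pilot, titrating expression if the anchored sample exceeds background.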